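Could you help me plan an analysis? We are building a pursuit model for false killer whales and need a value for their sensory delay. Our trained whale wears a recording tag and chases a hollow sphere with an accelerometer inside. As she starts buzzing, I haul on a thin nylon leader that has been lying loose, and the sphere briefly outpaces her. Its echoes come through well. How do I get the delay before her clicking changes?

Each haul produces two events. First the leader straightens and swings the sphere's attachment point toward you, shaking the sensor while leaving the echo much as it was. Then the sphere travels, and she has something to react to. The first stage may last about 100 ms, so including it could make your model whale twice as sluggish as the real one.

Begin by making an echogram from her tag, with one column of echo envelope per click. Follow the sphere's range down to its minimum and back up, and call the bottom of that V zero. Retain only clear, sharp reversals.

Next, find the earliest 50 ms bin after zero where click intervals lengthen more often than they do with pull timings shuffled among buzzes. The apex comes slightly after travel begins, so if she responds at or before it, give the delay from the trace's first bend too.

Finally, score each haul by RMS acceleration, with gravity removed, across 500 ms from the initial jolt. Harder hauls tend to bring large responses sooner, so treat your delay as applying to fast escapes.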